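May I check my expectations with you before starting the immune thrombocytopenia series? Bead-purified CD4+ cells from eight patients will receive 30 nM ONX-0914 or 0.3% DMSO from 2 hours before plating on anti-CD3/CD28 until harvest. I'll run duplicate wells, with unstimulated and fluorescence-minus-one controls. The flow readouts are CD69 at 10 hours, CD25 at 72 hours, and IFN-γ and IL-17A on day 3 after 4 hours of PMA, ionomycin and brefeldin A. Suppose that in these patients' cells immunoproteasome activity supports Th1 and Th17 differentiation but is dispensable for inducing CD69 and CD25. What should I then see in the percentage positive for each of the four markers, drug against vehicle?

Each percentage depends on which cells survive to be counted, so toxicity is worth considering first. ONX-0914 binds irreversibly, and continuous exposure can eventually reach the constitutive proteasome. However, 30 nM is a low dose that favours LMP7 and should leave substantial proteasome capacity. To mimic your predicted result, death would have to remove cytokine producers preferentially from the live gate while sparing other activated cells. That is unlikely to dominate at this dose, and a fixable viability dye with live-cell counts would reveal substantial loss.

The source of the cytokines also matters. Total CD4+ preparations contain committed memory cells, and without polarizing cytokines these will supply most of the IL-17A and some of the IFN-γ. PMA and ionomycin can recall that production, leaving a floor that blocking differentiation won't remove. Still, the drug is present throughout three days of effector expansion and maturation, so this should limit the size of the decrease without changing its direction.

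On your supposition, the percentages positive for CD69 at 10 hours and CD25 at 72 hours should be about the same with drug and vehicle, both well above unstimulated cells. The IFN-γ-positive and IL-17A-positive percentages should both be lower with drug. Expect partial reductions, with IL-17A the harder to resolve because it will probably start at only a few percent.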